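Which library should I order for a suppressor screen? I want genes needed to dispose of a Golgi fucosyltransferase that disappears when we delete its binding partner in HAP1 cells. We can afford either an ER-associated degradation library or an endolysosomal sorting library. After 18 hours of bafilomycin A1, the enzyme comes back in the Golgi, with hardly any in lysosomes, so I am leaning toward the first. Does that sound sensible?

Hold the order, because you haven't excluded lysosomes. Long bafilomycin exposure can strand their incoming cargo in the Golgi, apparently by preventing exit, though this varies among cell lines.

Omit that drug and purify lysosomes from parental and knockout cultures, with and without 24 hours of E64d, leupeptin and pepstatin A. Immunoblot for intact enzyme and small fragments, which microscopy can overlook. Include the inhibitors because digestion may otherwise erase the evidence. Extra enzyme and fragments in knockout lysosomes, or enrichment emerging with inhibitors, favors the sorting library. A blank blot settles nothing.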